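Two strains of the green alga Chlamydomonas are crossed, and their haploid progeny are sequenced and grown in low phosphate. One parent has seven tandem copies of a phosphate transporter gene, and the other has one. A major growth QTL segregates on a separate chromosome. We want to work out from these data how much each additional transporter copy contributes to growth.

Let each copy add b to growth. A flanking marker sorts progeny by ancestry into classes averaging m₁ and m₀ copies, so its expected effect is b(m₁ − m₀). Faithful inheritance gives 6b, but arrays can resize without altering their flanks, leaving the fraction f = (m₁ − m₀)/6. Required sample size scales roughly as 1/f², so halving the contrast quadruples it. Regressing on actual copies estimates b directly. Therefore measure every phenotyped offspring's copies as deduplicated repeat depth over single-copy flanking depth. Because b may depend on background, estimate it, with confidence intervals, within each major-QTL genotype.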